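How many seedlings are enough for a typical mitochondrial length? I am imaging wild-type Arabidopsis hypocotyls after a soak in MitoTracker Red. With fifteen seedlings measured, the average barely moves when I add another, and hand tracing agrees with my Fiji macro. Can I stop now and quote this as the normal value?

More seedlings won't settle this, because every one gets the dye, which can make mitochondria appear longer than protein markers do. Get your normal value from an unstained mitochondrial GFP line.

The effect isn't widely characterized, so check your own soak. Stain half the GFP seedlings and give the rest identical handling with solvent alone. Measure both in the GFP channel, average the seedling medians, and calculate percentage bias as 100 × (stained / mock − 1). Keep the dye only if the confidence interval across seedlings excludes any error that matters to you.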